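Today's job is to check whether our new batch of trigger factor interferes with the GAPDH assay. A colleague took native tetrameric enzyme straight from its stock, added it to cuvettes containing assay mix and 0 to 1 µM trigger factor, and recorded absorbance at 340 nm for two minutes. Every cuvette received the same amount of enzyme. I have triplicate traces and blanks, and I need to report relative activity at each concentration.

Most people would start by comparing initial slopes, and here I agree. Those slopes mislead after refolding, when a chaperone keeps rebinding nearly folded subunits and delays their assembly in the assay. That calls for long recordings and the steepest linear segment. This enzyme was never unfolded, however, and entered the cuvette as active tetramers, so there is no assembly to wait for. I will fit the initial slopes, subtract the blanks, and express each rate as a percentage of the rate without trigger factor.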